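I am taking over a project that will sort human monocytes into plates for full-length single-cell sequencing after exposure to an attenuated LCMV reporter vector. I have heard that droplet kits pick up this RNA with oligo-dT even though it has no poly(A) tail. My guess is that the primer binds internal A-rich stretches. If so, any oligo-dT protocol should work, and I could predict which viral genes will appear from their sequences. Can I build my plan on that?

I can rely on the detection with GEM-X 5′ chemistry, where about a third of monocytes score positive a day after one infectious unit per cell. How the RNA is captured is unknown, though. Internal priming is only my guess, so it cannot guarantee detection in plates or predict which genes appear.

Custom primers might help later, and positive cells need not be productively infected. For now, I will run one plate with ordinary oligo-dT, align against the host plus all vector genes, include mock cells and cell-free wells, and compare the positive fraction with reporter fluorescence before committing the rest.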